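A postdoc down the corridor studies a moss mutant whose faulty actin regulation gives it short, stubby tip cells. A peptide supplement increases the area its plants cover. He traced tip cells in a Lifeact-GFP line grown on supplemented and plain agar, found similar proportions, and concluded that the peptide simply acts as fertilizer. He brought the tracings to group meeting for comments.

Most people would first trace more cells, but those would all contain Lifeact too. By altering actin, it might partly restore shape and obscure the peptide's contribution. This is an extrapolation from limited yeast evidence. He should measure mutant and normal moss, each with and without label and peptide, using unlabeled plants if labeling changes starting shape or response. The fertilizer claim needs its own test. Knocking out a peptide-degrading enzyme may reveal shape rescue relative to untreated knockouts. Nutrition predicts a higher required dose, whereas improved rescue suggests the peptide acts whole.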